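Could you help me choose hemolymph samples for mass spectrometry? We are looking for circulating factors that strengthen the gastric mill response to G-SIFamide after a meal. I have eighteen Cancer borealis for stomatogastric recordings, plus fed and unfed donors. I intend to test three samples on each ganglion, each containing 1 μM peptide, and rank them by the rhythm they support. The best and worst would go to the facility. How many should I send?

Fix the ranking first, because it would mostly identify whichever samples went on first. One application of 1 μM G-SIFamide in hemolymph largely suppresses further gastric mill activation for hours, despite washing. So does 10 μM in saline. Pyloric acceleration survives, making the ganglion seem recovered.

Randomly allocate nine ganglia to each feeding state, with one donor apiece, and freeze a peptide-free aliquot of every draw. Record 15 minutes in hemolymph alone, then 15 with freshly added peptide. Drop the first minute and score four 200-second segments. Recognize the rhythm by inferior cardiac bursts of at least one second, with pyloric interruptions and coordinated gastric neuron firing. Alternation between the lateral and dorsal gastric neurons is too variable to require.

Compare feeding states using one rhythmic fraction per ganglion. The feeding effect is still uncertain, so confirm it before paying for spectra. If it holds, submit aliquots from both groups, ideally all eighteen. An extreme score could reflect the ganglion as much as the sample.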